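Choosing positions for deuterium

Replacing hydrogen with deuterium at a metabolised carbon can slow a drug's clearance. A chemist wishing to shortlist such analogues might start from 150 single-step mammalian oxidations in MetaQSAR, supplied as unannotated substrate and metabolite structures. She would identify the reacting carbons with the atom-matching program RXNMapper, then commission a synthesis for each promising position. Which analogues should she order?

The shortlist requires exact sites, because a mislabelled carbon can waste a synthesis. Across MetaQSAR, RXNMapper's changed atoms coincide exactly with expert assignments in only about half of reactions. LocalMapper or maximum common substructure alignment, which superimposes the shared skeleton, raises this to two thirds. Following that alignment with chemical rules brings the greatest improvement, to over 90% with AutoSOM. These rules, for example, select the carbon gaining oxygen in a hydroxylation and include its symmetry equivalents. She should assign sites with AutoSOM and choose the analogues from those carbons.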